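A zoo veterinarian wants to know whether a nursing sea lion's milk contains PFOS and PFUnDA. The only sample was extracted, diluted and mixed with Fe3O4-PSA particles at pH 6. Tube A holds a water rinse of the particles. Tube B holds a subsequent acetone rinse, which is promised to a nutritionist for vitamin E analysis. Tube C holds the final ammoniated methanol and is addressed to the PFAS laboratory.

Which detail matters most? Acetone touched these particles before the base did. It elutes long-chain PFAS from Fe3O4-PSA within about 30 seconds, whereas an anion-exchange cartridge would retain them.

Which tube should the PFAS laboratory receive? It needs B, packed without fluoropolymers. C probably holds just a residue and could falsely suggest clean milk. The nutritionist must share B or yield priority.

How can this be checked? Evidence is sparse, so first fractionate spiked control milk, add labelled standards afterwards, and measure all three tubes.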